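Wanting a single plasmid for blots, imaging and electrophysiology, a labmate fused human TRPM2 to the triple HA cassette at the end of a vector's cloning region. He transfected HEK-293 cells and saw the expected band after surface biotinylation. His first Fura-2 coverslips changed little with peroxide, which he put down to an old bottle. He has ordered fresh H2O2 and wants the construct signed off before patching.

The construct should not be approved yet, because its C-terminal tag is a likelier culprit than the bottle. Three HA copies leave human TRPM2 almost unresponsive even to 10 mM H2O2, and he should expect poor ADP-ribose currents too. His band offers no reassurance about gating, since this fusion still travels to the surface at full length. Interference with the neighboring NUDT9H domain is the probable explanation, though unconfirmed.

One round of mutagenesis should bring back most of the activity. He needs to keep the first HA repeat, make the very next codon a stop and verify the change by sequencing.

Approval then depends on running that version beside untagged and mock controls. He should use the same peroxide solution on all coverslips. For patching, he should match pipette calcium, test 0.2 and 0.6 mM ADP-ribose and report peak current per unit capacitance. The evidence is too sparse to assume fully wild-type behavior. He should also repeat the biotinylation, and deal with any weaker signal by improving the blot while keeping just one epitope.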